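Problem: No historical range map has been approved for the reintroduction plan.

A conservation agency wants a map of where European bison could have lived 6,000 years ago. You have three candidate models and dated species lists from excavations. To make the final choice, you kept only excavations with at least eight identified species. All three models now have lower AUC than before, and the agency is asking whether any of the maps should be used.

Likely cause: The cutoff changed which places were tested. Rich sites, including those without bison, can lie disproportionately in predicted-suitable areas. Removing poor sites then discards correctly predicted absences along with missed presences. Specificity, the true skill statistic (TSS) and AUC can drop while sensitivity and precision climb, although the maps are unchanged. The decline alone condemns neither the models nor the filter.

Check: This pattern has limited support, so confirm it locally. If a larger share of rich absences than poor absences is predicted suitable, filtering will lower specificity.

Remedy: Fix each threshold using modern records. Restore all sites and score them, then raise the minimum one species at a time to eight, stopping earlier if presences or absences run short. Record counts and prevalence. Compare models within each cutoff, and choose a map whose lead persists. If the lead changes, give the agency the competing maps.

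Because fossil absences remain uncertain, favour sensitivity, F2 and Sørensen. Guard against an overgenerous map by checking modern fit, fossil TSS and AUC, and the scores from predicting bison everywhere.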